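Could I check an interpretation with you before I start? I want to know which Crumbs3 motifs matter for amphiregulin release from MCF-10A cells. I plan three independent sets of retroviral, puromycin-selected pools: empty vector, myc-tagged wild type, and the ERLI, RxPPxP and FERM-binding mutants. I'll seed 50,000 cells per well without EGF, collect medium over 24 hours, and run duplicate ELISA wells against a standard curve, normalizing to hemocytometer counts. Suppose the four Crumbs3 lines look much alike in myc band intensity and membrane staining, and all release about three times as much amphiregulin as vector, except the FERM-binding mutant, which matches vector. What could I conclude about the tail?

If this experiment were to mislead despite good controls, the most obvious route would be a FERM-binding mutant that is inactive for an unrelated reason. Poor expression or failed delivery would do that, but similar myc bands and membrane staining argue against both. What those controls cannot see is a subtler change in trafficking or in binding to another partner. Gross misfolding is unlikely in such a short, flexible tail, so this mainly limits the conclusion to the mutated motif, without identifying what binds there.

A second route runs through the readout. Amphiregulin in the medium reflects production and shedding minus uptake, and it can stimulate both its own expression and proliferation through EGFR. Growth alone would require about three times as many cells, which is implausible in 24 hours and is addressed by the counts. Autocrine feedback could enlarge a smaller initial difference, but that difference would still depend on the motif.

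The third possibility is that the ERLI and RxPPxP mutants look active because endogenous Crumbs3 supplies the missing function, or because overexpression masks a partial defect. MCF-10A cells express little endogenous Crumbs3, and that amount supports only the vector baseline, so full rescue is unlikely. A modest contribution could be hidden, but it would not erase the contrast with a mutant that loses the whole effect at comparable expression.

The supported conclusion is that the FERM-binding motif is required for the roughly threefold increase in amphiregulin release caused by Crumbs3 expression, while ERLI and RxPPxP are each dispensable under these conditions. This points to a FERM-domain partner and suggests that PDZ binding through ERLI is unnecessary. It does not show that the FERM-binding motif is sufficient, which partner is involved, or whether the effect is on amphiregulin synthesis, trafficking or cleavage.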